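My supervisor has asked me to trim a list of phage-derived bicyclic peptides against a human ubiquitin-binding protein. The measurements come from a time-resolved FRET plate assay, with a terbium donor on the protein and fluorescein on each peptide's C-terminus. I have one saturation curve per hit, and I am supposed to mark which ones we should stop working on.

Such lists come from putting the dye where the phage used to be and assuming that end is safe. Yet a dye can impair binding where a protein fusion did not, enough to make a nanomolar peptide read as micromolar. My curves describe only the conjugates. I will therefore mark weak hits as undecided, order them unlabelled and measure them by surface plasmon resonance alongside the unlabelled front-runners. Evidence on how often labels mislead is scant, so I will cut only those that also bind weakly without dye.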